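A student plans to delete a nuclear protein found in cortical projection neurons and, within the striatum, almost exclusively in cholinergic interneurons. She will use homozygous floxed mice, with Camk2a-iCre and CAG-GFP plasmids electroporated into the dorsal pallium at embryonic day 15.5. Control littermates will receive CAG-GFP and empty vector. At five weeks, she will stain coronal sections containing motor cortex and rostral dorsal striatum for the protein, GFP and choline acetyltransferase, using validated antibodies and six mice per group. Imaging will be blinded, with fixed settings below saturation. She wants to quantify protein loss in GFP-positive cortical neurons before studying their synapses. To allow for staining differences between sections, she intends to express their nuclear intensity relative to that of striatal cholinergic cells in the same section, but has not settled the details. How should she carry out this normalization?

A useful reference must share the section's staining conditions while escaping the deletion. The cholinergic cells sit in the same antibody solution as the cortex, so the main question is whether Cre can reach them.

In a Camk2a-Cre mouse line, that would deserve thought, because every cell carries the transgene and expression can extend into the striatum. Here, however, Cre is confined to cells that receive plasmid. Electroporating the dorsal pallium at embryonic day 15.5 reaches progenitors making mainly upper layer projection neurons. Striatal cholinergic interneurons arise in the ventral telencephalon, and most have already left the ventricular surface by then. They should keep both floxed alleles intact.

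Could the deletion affect them indirectly? Cortical axons do reach the striatum, but only a fraction of that input will come from electroporated cells, and nothing given suggests that it controls this protein's abundance. GFP in those axons would not indicate striatal recombination. The scarcity of cholinergic cells would matter if she averaged over the whole striatum, which would mostly measure background, but choline acetyltransferase lets her pick them out individually. Neighbouring GFP-negative cortical neurons might seem a handier reference, yet some could have received enough Cre to recombine without showing detectable GFP.

The two cell types need not contain equal amounts of protein. If a section stains twenty percent more strongly, both signals should rise by about that proportion once background is removed, leaving their ratio steady. Fixed settings below saturation preserve this relationship, and the control littermates establish the ratio for undeleted neurons of the same birthdate.

She can therefore go ahead with good confidence. In each section, she should outline nuclei independently of the protein signal, for example with DAPI, so that depleted cells are still counted. She then measures mean nuclear intensity, subtracts local background, and divides each GFP-positive neuron's value by the median for that section's cholinergic nuclei. Averaging these ratios within each animal gives six values per group, which she can compare and report as a percentage of the control mean.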